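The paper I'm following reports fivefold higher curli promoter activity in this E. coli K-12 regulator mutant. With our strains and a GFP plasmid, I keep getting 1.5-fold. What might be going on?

My first suspect is the GFP measurement compressing a real difference, followed by growth conditions. Cells and LB both fluoresce, and curli promoters can be weak. For example, true signals of 100 and 500 become a 1.5-fold difference if each sits on a background of 700. Run both strains with a promoterless plasmid, wash into PBS, and subtract each strain's background per OD. Check that the detector isn't saturating, too.

Next, match the paper's conditions exactly. Curli expression is usually strongest at 26 to 28 °C, in low salt and in stationary phase, so 37 °C or ordinary LB can hide an effect. If the methods are vague, try salt-free LB or YESCA at 28 °C and sample at about 8, 16, 24 and 48 hours. Stable GFP accumulates, so one late reading can blur a brief difference. Also confirm that you have the same promoter, since csgD and csgBA respond differently, and that your fragment includes the regulator's binding sites.

The plasmid itself could be responsible, especially if the paper used a chromosomal fusion. Extra promoter copies can soak up a scarce repressor, leaving the wild type already partly derepressed. A pSC101 vector or single-copy fusion is the fix.

Finally, K-12 stocks differ considerably in curli production, often through rpoS mutations. Confirm your deletion by PCR and spot both strains on salt-free Congo red agar for two to three days at 28 °C. Weak bubbling with hydrogen peroxide, compared with a known good strain, is a quick hint of poor RpoS function.

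I'd do the background controls and time course together first. If you still get 1.5-fold, measure the native transcript by RT-qPCR in plasmid-free strains. Fivefold there points to your reporter, whereas 1.5-fold points to strains or conditions. In that case, request the authors' pair and run it beside yours. If theirs gives fivefold, your smaller effect is probably a real background difference.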